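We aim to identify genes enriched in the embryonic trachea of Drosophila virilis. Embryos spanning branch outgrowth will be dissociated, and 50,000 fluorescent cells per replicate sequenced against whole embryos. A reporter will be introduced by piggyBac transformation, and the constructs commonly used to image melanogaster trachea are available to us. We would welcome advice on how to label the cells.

Whichever construct you borrow, its reputation will come from a different species and a different measurement. A label can look exclusive simply because its other targets were absent or ignored where it was developed. The dye QUMA-1, for instance, reports four-stranded RNA in human cells, but in malaria parasites much of its signal comes from DNA, so total fluorescence exaggerates the RNA. Your sorter would be equally blind to the source of a signal, and genes from any other glowing tissue would lengthen your tracheal list.

I would avoid relying on the obvious candidate, breathless. Even in melanogaster, a direct reporter extends past trachea and midline into amnioserosa, lateral ectoderm and endoderm. Sorting on it enriches trachealess only about twofold, and subtracting midline genes leaves a mixture. I can only suspect the same in virilis, so build in a check. Make lines with a different enhancer, or with two colours expected to coincide only in trachea. List every labelled tissue in whole embryos at high gain across your collection window. Then sort at several stringencies and compare tissue markers by qPCR. Tighten the gate if unlabelled tissues persist, and change the label if other labelled tissues rise as much as trachea.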